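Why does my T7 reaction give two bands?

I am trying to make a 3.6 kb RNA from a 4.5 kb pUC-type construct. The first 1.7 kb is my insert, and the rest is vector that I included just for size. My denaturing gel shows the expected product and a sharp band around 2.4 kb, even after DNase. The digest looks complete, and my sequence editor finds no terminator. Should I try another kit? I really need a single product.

Get the plasmid's replication origin out of the region you transcribe. A pUC origin can terminate T7 transcription, taking out around half the polymerases, without showing up in a terminator search. A new kit would still be reading the same DNA.

Trace your map forward from the transcription start and note where the origin begins and ends. If it spans 2.4 kb, it is your leading suspect. Its near edge sets your maximum length.

Suppose that edge is at 2.1 kb. For an RNA shorter than that, simply cut or place a reverse primer earlier. To keep 3.6 kb, clone at least 1.5 kb more between promoter and origin and finish the template before the origin. Or amplify 3.6 kb from an origin-free source with a T7-tailed forward primer. Amplifying your present template will just copy the problem.

Check that you end up with exactly one T7 promoter. Then repeat your DNase treatment and denaturing gel on a small reaction, since the replacement could also contain a stop.

To confirm the diagnosis, use templates that still cross the origin. Moving the end downstream should leave the lower band where it is, whereas inserting 300 bp before the stop should add 300 nucleotides.

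To measure the loss, calculate S = lower band intensity/2.4 and F = upper band intensity/3.6. The termination fraction is p = S/(S + F). Dividing by length matters because stain reports mass. If you are stuck with this construct, gel-purify the upper band and scale up for both termination and extraction losses.

Skipping linearization will not help. Circles should give d + kP, the stop distance plus k full plasmid laps, so about 2.4, 6.9 and 11.4 kb here. Molecule numbers fall by a factor of roughly 1 − p per rung.

A terminator-like sequence is only the suspected cause, and its exact position is unsettled. Run your own test if you change the origin, its direction, the polymerase or the reaction conditions.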